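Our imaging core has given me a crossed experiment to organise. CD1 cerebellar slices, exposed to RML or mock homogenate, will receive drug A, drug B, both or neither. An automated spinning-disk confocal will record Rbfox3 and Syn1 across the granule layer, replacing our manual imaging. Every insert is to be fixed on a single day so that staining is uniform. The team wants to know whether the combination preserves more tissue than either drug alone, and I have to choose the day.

With only one harvest, everything depends on there being damage by then. Automation makes imaging quicker, but the tissue still keeps roughly to the live mouse's schedule. Prions approach their ceiling in under three months, whereas measurable loss of neurons and synapses takes nearer five. If I fixed at three months, all four treatments would probably match, and I might wrongly report that combining the drugs adds nothing.

I am choosing day 168. Well-made slices can live that long, though I want a second batch in case these fail. Each insert will use 72 mL of its assigned medium, plus spare.

I will also request extra untreated infected and mock inserts for days 112 and 140. The evidence for onset is sparse, and our instrument might pick up subtler loss, so these will inform the next run.

At analysis, I will average stained area within each slice and first test untreated infected tissue against day 168 mocks. I will compare the combination with the single drugs only if that shows a deficit.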